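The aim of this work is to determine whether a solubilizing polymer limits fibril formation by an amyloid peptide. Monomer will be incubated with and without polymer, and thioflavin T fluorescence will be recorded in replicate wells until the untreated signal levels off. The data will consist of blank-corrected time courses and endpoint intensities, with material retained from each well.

We will claim inhibition only if negative-stain electron microscopy of time-matched samples shows clearly fewer fibrils with polymer across several fields. Otherwise, any decrease will be reported only as reduced fluorescence. Aβ42 monomer in non-ionic amphipol can form abundant fibrils with little signal, possibly because a polymer coating obstructs dye binding. Oligomers made in detergent and then trapped in that polymer read almost identically while remaining free of fibrils. Low readings therefore cannot settle the question. Because this behaviour may not extend to other mixtures, each will be imaged separately.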